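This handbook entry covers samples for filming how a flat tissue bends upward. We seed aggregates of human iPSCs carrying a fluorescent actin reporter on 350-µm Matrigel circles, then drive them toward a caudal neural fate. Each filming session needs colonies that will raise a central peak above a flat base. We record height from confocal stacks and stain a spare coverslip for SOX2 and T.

1. Inspect the circles the afternoon after seeding, because coverage at induction strongly affects later shape.
2. Start three days of 10 µM SB431542 and 3 µM CHIR99021, refreshed daily, when most are at least about half covered with matrix still exposed. Such colonies usually protrude.
3. Reseed more sparsely if the circles have filled, since full ones mostly become domes.
4. Confirm peaks in side views. The spare coverslip's staining cannot vouch for shape, because domes usually have a SOX2 center and T edge too.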